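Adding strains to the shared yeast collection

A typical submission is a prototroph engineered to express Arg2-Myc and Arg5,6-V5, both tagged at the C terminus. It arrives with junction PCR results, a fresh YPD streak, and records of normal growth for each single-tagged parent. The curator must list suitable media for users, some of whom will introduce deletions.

1. Provisionally label the strain as requiring arginine, because separately tolerated Arg2 and Arg5,6 tags can cause auxotrophy together.
2. Accept no argument from binding partners. The pair can fail even though precursor cleavage should leave the Arg2-binding kinase tag-free.
3. Plate washed dilutions alongside untagged and single-tagged controls on minimal agar, with and without 1 mM arginine, because YPD masks the requirement. Remove the label only if unsupplemented growth matches the controls.
4. Require retesting after deletions, since losing a gene such as SAM5 can change which combination fails.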